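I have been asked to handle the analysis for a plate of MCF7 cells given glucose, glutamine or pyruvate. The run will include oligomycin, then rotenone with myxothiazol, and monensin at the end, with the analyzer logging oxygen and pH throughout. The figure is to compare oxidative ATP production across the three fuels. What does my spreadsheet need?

Monensin after respiratory inhibitors makes me pause, because sugar-free MCF7 cells in that state can acidify enough to suggest about a sixth of the glycolytic capacity seen with glucose. For glycolytic capacity or flexibility, I would calculate with and without that residual signal.

But this figure shows oxidative ATP production, which comes from oxygen consumption. Acidification never enters it. I will subtract non-mitochondrial respiration, use the oligomycin response to find coupled respiration, apply each fuel's usual ATP yields, and report the standard values.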